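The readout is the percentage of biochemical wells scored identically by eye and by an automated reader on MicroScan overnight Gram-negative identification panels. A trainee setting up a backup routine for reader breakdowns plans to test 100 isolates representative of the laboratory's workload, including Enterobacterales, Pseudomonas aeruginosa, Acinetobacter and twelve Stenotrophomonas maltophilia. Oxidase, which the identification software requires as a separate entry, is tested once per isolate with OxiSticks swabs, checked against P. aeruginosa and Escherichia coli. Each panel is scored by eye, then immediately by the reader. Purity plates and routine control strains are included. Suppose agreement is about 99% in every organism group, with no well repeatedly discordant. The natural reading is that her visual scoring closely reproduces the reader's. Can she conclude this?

The claim concerns two ways of scoring the same wells, so the task is to find anything that could produce high agreement despite poor visual scoring.

The oxidase result helps the software interpret the panel, and S. maltophilia can give variable reactions that the two swab controls would not reveal. A wrong entry could therefore produce a wrong identification. However, both readings share that entry, and the endpoint is well scores, so it cannot make a misjudged colour match the reader's call.

Reagents added to the panel produce colours that change with time, but reading immediately afterwards leaves little room for drift, which would tend to lower agreement anyway. Scoring by eye first prevents her from copying the reader. Purity plates and control strains cover mixed cultures and faulty panels.

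Unreactive organisms could flatter the percentage by contributing many easy negatives. With roughly 30 biochemical wells per panel, though, twelve S. maltophilia provide about 360 comparisons, and 99% agreement allows only about four mismatches. Habitually missing one of their positive reactions would make that well repeatedly discordant, which is excluded. Agreement within every group also rules out the Enterobacterales masking poor performance elsewhere.

Finally, eye and reader could agree on a biologically wrong reaction, but that would matter only for a claim about identification accuracy. A backup routine needs to reproduce the instrument's scoring on the usual workload, which is what this design tests.

On the supposed results, she can conclude that her visual scoring closely reproduces the reader's, and the comparison should go ahead as planned.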